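Movement researchers naturally assume that a volunteer told to stop aiming will stop. They use that instruction to isolate unconscious adjustment to a rotated cursor. Some deliberate aiming probably slips through, however, and because people aim more when relearning, their unconscious learning can seem to improve when it has not.

Yeast geneticists place similar trust in mutations that disable an enzyme. When heavily produced, the mutant can halt growth just as the normal enzyme does, suggesting that catalysis is beside the point. It probably retains slight activity, multiplied by abundance. In both fields, something supposedly excluded may still be producing the result.

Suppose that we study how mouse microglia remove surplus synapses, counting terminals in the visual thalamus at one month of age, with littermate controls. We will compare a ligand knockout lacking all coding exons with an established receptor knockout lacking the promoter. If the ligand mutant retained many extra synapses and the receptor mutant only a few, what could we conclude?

Only one of these interventions makes its product impossible. The other discourages production, and a remnant can have an effect out of proportion to its size. The promoter deletion is the counterpart of the instruction or the disabling mutation, although here the magnifier would be a sensitive response and not abundance. Synapse removal would look largely independent of the receptor, inviting a needless hunt for its substitute.

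We could conclude that the alleles differ, but not that a second receptor exists. Residual protein is only a possibility in these mice, but it has a firm precedent: the fly "null" draper Δ5 retains protein and leaves most mushroom bodies normally pruned, whereas a coding null affects them all. Blot microglia during the pruning period. If absence is uncertain, delete the coding region, verify protein loss, and compare both receptor alleles with the ligand knockout and wild type. Seek a redundant partner only if the verified null is still milder.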